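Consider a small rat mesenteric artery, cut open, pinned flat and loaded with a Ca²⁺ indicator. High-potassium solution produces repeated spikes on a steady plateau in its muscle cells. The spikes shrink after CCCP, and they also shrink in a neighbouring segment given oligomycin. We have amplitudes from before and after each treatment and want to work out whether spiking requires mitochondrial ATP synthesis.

Observed inhibition, I = 1 − after/before, includes every consequence of a drug. Oligomycin stops ATP synthesis, but also backs up respiratory electrons, favouring reactive oxygen species (ROS) that can suppress spikes. CCCP depolarizes mitochondria. Similar values of I therefore need not share a cause.

A mitochondrial antioxidant weakens the oxidative route while synthesis stays blocked. Hence D = I(drug) − I(drug with 10 µM MitoTEMPO) estimates that route, judged against matching vehicle controls. Positive D for oligomycin alone indicates different mechanisms. Confirm that total ROS rose and that MitoTEMPO prevented this, and measure ATP before explaining any remainder. Laboratories disagree, so determine D yourself.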